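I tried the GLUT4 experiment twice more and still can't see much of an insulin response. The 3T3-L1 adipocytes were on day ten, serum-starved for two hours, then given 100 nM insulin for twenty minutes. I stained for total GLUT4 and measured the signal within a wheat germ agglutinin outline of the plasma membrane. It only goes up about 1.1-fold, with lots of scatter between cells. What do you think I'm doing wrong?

Your treatment sounds fine, and I suspect the measurement. In adipocytes, lipid droplets squeeze the cytoplasm into a thin rim, so a WGA outline includes many GLUT4 vesicles that haven't fused. A total GLUT4 stain can't distinguish those from surface protein, and a severalfold response can shrink to almost nothing.

The usual fix is HA-GLUT4-GFP, which has an extracellular HA tag, delivered by lentivirus or electroporation. After insulin, fix in 4% methanol-free formaldehyde for ten minutes and stain for HA without any detergent. Divide background-subtracted surface HA by total GFP for each cell, which removes much of the scatter from size and expression. Measure 50 to 100 moderately expressing, lipid-filled cells per condition in three experiments. An antibody validated against an extracellular GLUT4 epitope is an alternative, but the common C-terminal ones won't work on intact cells.

Before investing in that, check the other likely explanation, which is that the cells respond poorly or are already stimulated. Blot for phospho-Akt Ser473 in basal cells, with insulin, and with insulin after 30 minutes of 100 nM wortmannin. Strong induction points towards the imaging. High basal signal suggests washing more thoroughly, starving for three to four hours with 0.2% BSA, and making sure the differentiation insulin was withdrawn several days earlier. Weak induction calls for fresh insulin and earlier-passage cells, especially if fewer than about 80% have droplets. Akt can look normal despite impaired translocation, so add 2-deoxyglucose uptake if you can, where you should see at least a threefold rise.

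If you need to stay with endogenous GLUT4 and your current antibody, make plasma membrane lawns by sonicating away the cell tops, or use TIRF, accepting that it also sees some unfused vesicles. Meanwhile, look at the perinuclear GLUT4 pool in your existing images. If it dims with insulin, that's a hint the cells have been responding all along.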